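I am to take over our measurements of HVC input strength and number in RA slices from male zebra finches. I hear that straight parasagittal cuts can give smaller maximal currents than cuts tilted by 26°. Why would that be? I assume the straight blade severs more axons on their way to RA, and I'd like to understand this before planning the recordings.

Straight cuts may indeed give smaller maxima, by an unquantified amount, making me underestimate strength and number. My explanation is only a possibility, though. Tilting could spare axons, or it could just put more of the tract near the electrodes.

I can choose without knowing which. I'll compare straight and 26° hemispheres from a few same-age males, alternating side and order and recording several cells per slice. If tilting doesn't help, I'll check its direction. Whichever plane consistently yields larger maxima with similar single-fiber currents will be my plane for every group.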